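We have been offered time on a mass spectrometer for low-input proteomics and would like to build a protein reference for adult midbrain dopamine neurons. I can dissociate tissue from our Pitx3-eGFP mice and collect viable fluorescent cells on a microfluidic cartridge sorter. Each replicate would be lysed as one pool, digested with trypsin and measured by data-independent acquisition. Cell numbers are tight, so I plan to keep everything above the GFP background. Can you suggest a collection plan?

Settle identity before lysis, even at the cost of yield, because a pooled proteome cannot be separated into cells afterwards. Pitx3-eGFP also lights up neurons with little dopamine transporter (Dat), around half of which are non-dopaminergic. Dissociation and sorting can lift them from roughly a tenth of labelled cells to a majority, diluting dopamine proteins and adding glutamate and GABA machinery.

Breed in Dat-Cre with a red reporter, and accept only live, nucleated singlets that are both green and red. Record that Th-positive, Dat-low neurons are left out. Stain a sorted aliquot for TH and Slc6a3 and score individual cells, since strong TH peptide signals cannot establish purity.

Next, score the same markers and reporters in age-matched sections across the midbrain, including its midline. With a group's sorted share s and tissue share t, its relative recovery is [s/(1−s)]/[t/(1−t)]. Quote abundances from the sections. The bias is sparsely documented and may differ on your sorter, so measure it there.

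If the cross is impossible, label the result a proteome of Pitx3-expressing neurons.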